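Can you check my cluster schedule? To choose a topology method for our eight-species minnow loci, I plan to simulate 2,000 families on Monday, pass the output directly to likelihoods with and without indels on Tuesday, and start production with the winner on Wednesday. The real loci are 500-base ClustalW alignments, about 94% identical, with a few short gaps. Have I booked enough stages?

Your rehearsal skips a step that the real data must go through. Tests on flawless input favour whichever method depends most on that flawlessness.

The simulator knows which bases are homologous. ClustalW doesn't, and its merged columns force an indel model into fictitious histories. Tuesday could therefore show a convincing winner that has no advantage on Wednesday.

Even at 94% identity, a topological lead approaching a fifth can become a small deficit against gaps as missing. A lead on branch-length scores can persist, so don't select on those. Book a stage to strip the simulated gaps and realign with your production settings, checking that identity and gap content then match the minnows. Double Tuesday's allocation to run both methods on both versions, bootstrap over simulated trees for an interval, and choose on realigned topologies. If the difference is unclear, use gaps as missing.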